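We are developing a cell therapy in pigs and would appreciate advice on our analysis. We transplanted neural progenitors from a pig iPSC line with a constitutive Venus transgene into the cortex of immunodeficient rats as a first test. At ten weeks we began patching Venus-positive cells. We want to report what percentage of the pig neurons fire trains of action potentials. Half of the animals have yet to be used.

A donor cell stays fluorescent only while it keeps expressing its transgene, and neuronal differentiation can turn that expression off. Your recordings could therefore omit mature neurons and underestimate repetitive firing. The evidence from human grafts is sparse, so test whether it applies to your pig line.

The priority is to identify donor neurons without Venus. Validate a pig-specific antibody or genomic probe against ungrafted rat brain, and combine it with NeuN. Image native Venus before any harsh processing, but keep that image hidden while selecting neurons. For each rat, find the fraction f that would have been visible at the rig. Compare this with visibility among DCX-positive donor cells.

If almost all remain visible, continue as planned. Otherwise, use the remaining animals to patch faint and unlabeled cells, with a dye fill for confirming species and neuronal identity. Report f × v + (1 − f) × u, where v and u are the proportions firing trains among visible and invisible neurons. Until you have u, label your percentage as applying to Venus-positive cells.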